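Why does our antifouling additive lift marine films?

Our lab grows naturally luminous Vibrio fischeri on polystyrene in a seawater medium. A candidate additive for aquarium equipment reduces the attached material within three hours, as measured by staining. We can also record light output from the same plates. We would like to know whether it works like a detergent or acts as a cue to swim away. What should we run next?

Test it on films whose metabolism you have paused with sodium azide, and then show that the effect comes back when the pause ends. Avoid borrowing the concentration used to preserve buffers, because cells that remain active can make a cue look like a detergent. For scale, a grown Salmonella biofilm in dilute broth requires some 6% (w/v) for 2 hours.

That is a thin basis for dosing Vibrio, so apply 0.5–10% to your own films and log their glow at 15-minute intervals against untreated wells. Use the least azide that keeps them dark for the full experiment without reducing biomass. Native luminescence also depends on quorum sensing, so an ATP assay is a useful cross-check.

Pretreat, leave half the wells in azide, and move half to plain medium. Give each half additive or vehicle, then compare blank-corrected staining within each half. Detachment only after washout favors a cue, detachment in both favors direct action, and detachment in neither is inconclusive.

Azide can be fatal. Handle the powder in a hood, and keep solutions away from acids and drains.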